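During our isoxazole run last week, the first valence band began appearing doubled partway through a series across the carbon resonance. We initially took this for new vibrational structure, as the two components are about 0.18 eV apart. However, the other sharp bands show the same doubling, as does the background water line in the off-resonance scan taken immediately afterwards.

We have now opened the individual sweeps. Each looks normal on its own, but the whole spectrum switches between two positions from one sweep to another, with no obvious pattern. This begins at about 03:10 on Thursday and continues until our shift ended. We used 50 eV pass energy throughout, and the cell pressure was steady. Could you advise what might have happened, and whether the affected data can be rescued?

Most likely an analyser or gas cell potential was switching between two values, through a faulty supply or poor contact. The other serious candidate is the photon energy jumping, perhaps from a monochromator encoder or positioning fault. Since the individual sweeps look normal, the data are very probably recoverable.

To distinguish these, find a normal Auger line in the affected sweeps. If its kinetic energy jumps too, the fault is electrical, whereas if only the photolines move, it is the photon energy. Avoid resonant Auger lines, which can follow the photon energy. Alternatively, check the ion yield on a resonance flank, where a 0.18 eV photon jump should be obvious.

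Fit a sharp band in each sweep, sort the sweeps into two groups, and discard any that switch midway. Sum the groups separately and calibrate against water at 12.62 eV or your spectra from before 03:10. For an electrical fault, shift and combine them once you have confirmed that their shapes match. If the photon energy moved, keep the resonant groups separate, because they represent different excitation energies.

Send the beamline scientist the onset time and ask for the voltage and monochromator logs, plus a check of the cell connections. Next time, keep saving individual sweeps and run twenty or so on argon first to confirm the repair.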